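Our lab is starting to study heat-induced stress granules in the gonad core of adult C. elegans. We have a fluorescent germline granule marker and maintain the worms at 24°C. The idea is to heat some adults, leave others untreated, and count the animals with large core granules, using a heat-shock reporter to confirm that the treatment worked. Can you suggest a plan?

Your 24°C maintenance temperature is the thing to change. Worms raised that warm seldom make large core granules, yet they still induce heat-shock reporters and form oocyte granules, so your control would pass while the assay failed. Rear all groups at 20°C from hatching, give young adults three hours at 31°C, and image at once. Roughly nine in ten should respond. Should your marker silence, stain for CGH-1 instead. This effect is documented for only one heat regimen, so compare both rearing temperatures yourself if you use another.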